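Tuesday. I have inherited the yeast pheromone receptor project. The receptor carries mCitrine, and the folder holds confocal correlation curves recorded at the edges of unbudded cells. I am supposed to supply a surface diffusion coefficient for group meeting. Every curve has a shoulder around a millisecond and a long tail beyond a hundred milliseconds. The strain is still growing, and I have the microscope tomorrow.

My reflex is to write off that shoulder as blinking. But my spot reaches well into the cell, where receptor on internal membranes could be moving, even if no tag has been cleaved. I would be counting it as surface protein.

I'll fit a weighted sum of slow 2D and fast 3D diffusion, multiplied by a dark-state factor started at 5–10 µs. I can't assume this holds in yeast, so tomorrow I'll double the pinhole diameter. If the shoulder moves later, it is diffusion. Otherwise, I'll treat it as photophysics.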